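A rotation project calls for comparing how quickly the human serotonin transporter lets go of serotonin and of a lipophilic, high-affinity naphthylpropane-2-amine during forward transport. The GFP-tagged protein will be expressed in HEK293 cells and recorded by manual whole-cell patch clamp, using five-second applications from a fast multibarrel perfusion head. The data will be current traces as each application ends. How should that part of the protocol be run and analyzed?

Follow one transporter after the application stops. Suppose it needs an average time τ to release its cargo and finish the cycle. It then either falls silent or, with probability p, binds another substrate molecule and goes around again.

Treating p as constant for illustration, the expected number of cycles is

1 + p + p² + … = 1/(1 − p).

The current therefore lasts roughly

τ(observed) = τ/(1 − p).

One washout gives one number for two unknowns. A transporter that reloads half the time looks like one that takes twice as long to finish. To obtain τ, you must drive p toward zero by letting a blocker claim each emptied transporter first.

1. Fill the pipette with a high-potassium solution at pH 7.2 to support forward cycling.
2. At external pH 7.4, apply each substrate near saturation and at ten times that concentration, washing into buffer. These amines can give small currents, bell-shaped curves and a rebound. Labs differ in what they find, so look for yourself.
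3. If responses are distorted, exchange the bath's 10 mM HEPES for 10 mM MES at pH 5.5. Currents grow and curves saturate, although Km can roughly double. Accept the change only if it helps in your hands and serotonin still responds well compared with pH 7.4.
4. Do not assume that acid makes p zero, because rebinding can still produce a slow tail. End a 1.5 µM amine application by moving straight into 100 µM cocaine at pH 5.5, with exchange inside 100 ms. End serotonin applications identically, and collect buffer washouts alongside.
5. Fit each decay to I(t) = A·exp(−t/τ) + C. At this low concentration, cocaine removes the tail and the decay matches serotonin's.
6. Repeat at 15 µM, where some slowing can remain.

Release is just one part of the cycle, so a matching 1/τ gives only a lower limit on the off-rate from the inward-facing state. Should your tail persist, reduce concentration and pH and confirm that block is fast before interpreting it. If it disappears, report the rate in cocaine as that limit, together with the ionic conditions.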